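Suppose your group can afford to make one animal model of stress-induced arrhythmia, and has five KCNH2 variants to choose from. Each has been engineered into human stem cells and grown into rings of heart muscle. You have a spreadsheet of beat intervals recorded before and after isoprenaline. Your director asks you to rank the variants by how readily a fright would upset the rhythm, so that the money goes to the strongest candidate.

Your ranking depends on what you used to imitate fright. In the body, sympathetic nerves deliver much of that signal, and they carry the variant too. It can make them fire excessively, sometimes enough to unsettle healthy muscle. Your spreadsheet contains none of that. Isoprenaline can actually smooth a mutant ring's rhythm, so your best candidate could come last.

Spend about twelve weeks before you spend the money. For each variant, fuse a sympathetic organoid of that genotype to the muscle and let them grow together for six weeks. Build all-control tissues too, and control muscle with variant neurons. Record a baseline, block cholinergic effects with 100 nM atropine, and excite the neurons with 30 µM nicotine. Take only the first 30 seconds, since the response may be brief. Now rank by the rise in the standard deviation of beat intervals relative to controls, checking that it reflects extra beats.

Do not demote a variant because propranolol fails to protect it, as nerve-driven irregularity can resist beta-blockade. And treat the order as provisional. Experience with this assay is narrow, so repeat your leader in a second genetic background.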